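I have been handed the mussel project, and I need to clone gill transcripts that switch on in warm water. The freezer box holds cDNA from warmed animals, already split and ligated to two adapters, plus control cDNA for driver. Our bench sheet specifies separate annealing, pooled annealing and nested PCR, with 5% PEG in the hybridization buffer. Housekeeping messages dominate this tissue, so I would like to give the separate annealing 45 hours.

What will be left to pair afterward? I will have very few single strands, barely annealing, yet I need them to form the two-adapter hybrids that PCR amplifies. Changing only the time could therefore cost me the entire library. I must speed up the pooled step too. I will combine without denaturing, add 2.5 µl of 55% PEG to the 10 µl, and let crowding at 15% work for 24 hours. I cannot assume mussel cDNA shares the approximate 18-hour limit for unchanged buffer, so I will pilot short and long incubations at both PEG levels.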